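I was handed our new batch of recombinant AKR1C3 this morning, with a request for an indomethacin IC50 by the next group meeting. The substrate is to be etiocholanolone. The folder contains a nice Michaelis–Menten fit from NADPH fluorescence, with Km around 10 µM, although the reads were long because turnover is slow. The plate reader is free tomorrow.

I am tempted to reuse that assay, but its Km says nothing about performance with indomethacin. I will be slowing a slow reaction at subsaturating substrate while dimming NADPH. My blanks could fade faster than my reactions, giving negative rates. Could I calibrate NADPH at every dose? No, a rescaled negative is still negative. Nor can I add much enzyme when it already approaches the micromolar IC50 I expect. I need to stop the reactions and measure product, which has essentially no background.

First I will confirm that 5β-androstane-3α,17β-diol is the only product, and run a pilot time course for linearity.

Then I will prepare triplicates at pH 7.4 with 1 µM enzyme, 12 µM NADPH and 0.1–100 µM indomethacin, alongside solvent-matched controls and enzyme-free blanks containing inhibitor. After three minutes at 37 °C, I will start with 7 µM substrate. Each reaction gets the same time, about 1000 seconds, before 200 µL cold acetonitrile. Samples can wait at −20 °C.

For workup, I will add methyltestosterone as internal standard, pellet the protein, add 1 mL buffer to the supernatant and extract with 5 mL tert-butyl methyl ether. The dried extract needs 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).

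Substrate and product elute closely on a nonpolar GC-MS column, so I must check their separation. I will calibrate product/internal-standard area ratios against authentic diol with 1/x weighting, quantifying only at signal-to-noise of 10 or more. Blanks must show no diol.

Finally, I will calculate v = [product]/time, convert to percent of the uninhibited rate, and fit 100/[1 + ([I]/IC50)^h], with h as slope factor. Any Ki must specify which readout supplied Km. I do not know whether more elaborate optical corrections could work, but recording fluorescence from the same wells will let me compare the readouts.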